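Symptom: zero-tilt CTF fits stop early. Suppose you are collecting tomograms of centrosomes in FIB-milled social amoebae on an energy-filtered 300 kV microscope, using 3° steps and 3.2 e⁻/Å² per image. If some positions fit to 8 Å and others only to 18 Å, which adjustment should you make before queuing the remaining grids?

Measure thickness first. On these lamellae thinner areas fit further, whereas increasing an untilted exposure from about 1 to 9 e⁻/Å² improves the confidence score and leaves fitted resolution roughly where it was.

Align your existing series by patch tracking, reconstruct them, and read local thickness in IMOD. Plot it against the resolution fitted at effective zero tilt, comparing positions of similar defocus. Expect the short fits to lie mostly at the thick end. Then fill the queue with areas that are already thin, keeping 3° and 3.2 e⁻/Å².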